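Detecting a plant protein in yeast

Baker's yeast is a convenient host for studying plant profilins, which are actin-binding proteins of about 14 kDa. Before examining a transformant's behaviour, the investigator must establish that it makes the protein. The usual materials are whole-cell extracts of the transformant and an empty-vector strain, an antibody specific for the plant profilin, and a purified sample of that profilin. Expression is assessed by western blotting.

Identical polypeptides need not travel equally far when one is pure and the other is surrounded by cell contents. Extract can retard a small protein, lifting an authentic band above the standard and inviting a false rejection. The standard should therefore be run in extract from the outset.

Grow both strains alike and use the same number of cells for each extract lane. Before adding sample buffer, combine an aliquot of empty-vector extract with enough purified profilin to approximate the expected signal. Load, in order, profilin alone, this mixture, the transformant and untreated empty-vector extract.

Expression is supported by a transformant band level with the mixture and missing from the final lane. The first two lanes reveal any displacement caused by extract, and replicate gels establish an acceptable margin. This check matters because the effect rests on limited observations of one bacterial protein and may not occur in yeast.

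If doubt remains, add standard to the transformant extract. A reinforced single band favours identity, while a persistent pair suggests distinct forms. Use only mature, untagged standard, since extract cannot cancel a tag's added mass.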